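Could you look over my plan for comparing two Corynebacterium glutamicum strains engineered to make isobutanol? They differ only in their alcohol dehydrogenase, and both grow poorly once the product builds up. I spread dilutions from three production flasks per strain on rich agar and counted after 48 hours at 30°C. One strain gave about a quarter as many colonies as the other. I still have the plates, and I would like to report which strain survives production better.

Keep those plates incubating before you name a winner. Cells injured by their own product can go on forming new colonies for about five days, and near-identical strains can differ in that delay. Your 48-hour count therefore mixes recovery speed with survival, and the apparent loser could be much more viable.

Protect the agar from drying, dot each colony, and mark newcomers daily for at least five days, until both strains have gone two consecutive days without any. Compare those final counts. The timing is uncertain for Corynebacterium, so let your plates set the endpoint.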